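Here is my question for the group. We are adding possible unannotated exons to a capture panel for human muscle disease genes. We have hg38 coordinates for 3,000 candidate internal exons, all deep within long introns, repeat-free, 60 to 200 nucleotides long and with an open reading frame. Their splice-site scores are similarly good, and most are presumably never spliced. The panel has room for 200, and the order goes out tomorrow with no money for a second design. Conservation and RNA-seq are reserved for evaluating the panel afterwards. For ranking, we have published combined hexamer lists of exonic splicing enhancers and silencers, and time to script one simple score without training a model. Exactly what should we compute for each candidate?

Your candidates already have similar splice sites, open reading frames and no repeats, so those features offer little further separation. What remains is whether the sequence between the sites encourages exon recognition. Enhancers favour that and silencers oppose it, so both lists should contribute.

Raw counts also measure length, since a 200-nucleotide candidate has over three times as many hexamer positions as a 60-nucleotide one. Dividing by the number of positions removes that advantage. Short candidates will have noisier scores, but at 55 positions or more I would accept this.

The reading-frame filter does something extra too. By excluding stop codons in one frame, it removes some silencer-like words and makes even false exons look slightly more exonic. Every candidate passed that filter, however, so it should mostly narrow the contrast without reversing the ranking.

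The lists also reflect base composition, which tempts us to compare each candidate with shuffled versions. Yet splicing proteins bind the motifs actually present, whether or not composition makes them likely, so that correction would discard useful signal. The neighbouring intron is a different sort of reference, though, because it really is there in the transcript. What would a false candidate look like beside it? Two chance splice sites enclose ordinary intron, so its motif content should resemble that on either side. A real exon has been under selection to be recognised, and should hold more enhancers and fewer silencers than its surroundings.

Scoring the interior alone therefore risks filling the panel with unremarkable pieces of enhancer-rich introns, while missing real exons in less favourable regions. Your coordinates supply the flanks, and a plain difference needs no training. I cannot work out the size of the gain from these facts, and subtraction does add some noise.

For each candidate, calculate the fraction of bases covered by enhancer hexamers minus the fraction covered by silencers, omitting three bases at each end. Subtract the same quantity for 100 intronic bases on each side, pooled, skipping the 20 just upstream and the 6 just downstream because splice signals skew their composition. Order the 200 highest differences, making sure you have read the transcribed strand. I am moderately confident this will beat an exon-only ranking, although many chosen candidates may still never be spliced.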